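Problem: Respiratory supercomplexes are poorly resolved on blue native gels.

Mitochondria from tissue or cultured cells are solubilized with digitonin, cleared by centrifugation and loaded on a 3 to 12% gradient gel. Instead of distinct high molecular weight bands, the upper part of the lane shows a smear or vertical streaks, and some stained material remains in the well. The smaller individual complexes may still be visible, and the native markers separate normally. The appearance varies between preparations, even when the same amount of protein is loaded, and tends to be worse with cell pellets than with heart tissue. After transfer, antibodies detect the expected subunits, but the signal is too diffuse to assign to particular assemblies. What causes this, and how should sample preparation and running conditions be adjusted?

The likeliest cause is incomplete or inconsistent solubilization. Cell preparations carry more nonmitochondrial membrane than heart preparations, so equal protein does not mean equal detergent demand. Normal markers suggest the gel is sound.

- Titrate digitonin at 2, 4, 6 and 8 g per g protein, using 50 µg aliquots in 20 µL. Dissolve the stock at 95°C, cool it, and solubilize for 15 minutes on ice.
- Remove DNA and debris, which clog wells. Homogenize gently, repeat the 600 g spin before pelleting mitochondria, and clear extracts at 20,000 g for 30 minutes at 4°C, avoiding the pellet. Treat viscous preparations with Benzonase and magnesium, then wash before solubilizing.
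- Minimize salt, which causes aggregation during stacking. Drain pellets thoroughly and keep NaCl at or below 50 mM.

Add Coomassie G-250 just before loading, at one quarter of the detergent mass, and load 20 to 30 µg. Run at 4°C and 100 V until samples enter, then at 150 V. Switch from 0.02% to 0.002% cathode dye a third of the way down to improve transfer.

Run the titration beside heart mitochondria and a dodecyl maltoside extract. Sharpening with more digitonin confirms underextraction, while streaking in every cell lane points to contaminants. In that case, purify the mitochondria further on Percoll or clear at 100,000 g for 15 minutes.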